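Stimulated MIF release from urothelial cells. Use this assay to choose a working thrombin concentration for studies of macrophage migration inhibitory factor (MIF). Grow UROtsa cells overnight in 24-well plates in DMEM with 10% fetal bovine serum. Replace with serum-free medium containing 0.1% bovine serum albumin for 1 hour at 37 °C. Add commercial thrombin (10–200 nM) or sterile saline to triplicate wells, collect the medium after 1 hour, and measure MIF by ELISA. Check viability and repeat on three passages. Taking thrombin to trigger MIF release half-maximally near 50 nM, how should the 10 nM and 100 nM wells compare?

MIF is stored preformed in the cells, so one hour is enough for release. The first question is whether thrombin is the real trigger, since endotoxin in the stock would rise with dose. However, 100 nM thrombin is only about 3.7 µg/mL, so delivering even 1 ng/mL of endotoxin would require roughly 270 ng per mg of protein. That is heavy contamination for a purified product, and serum-free medium further weakens endotoxin signalling by removing its accessory proteins. It is an unlikely explanation.

Thrombin could also be lost to leftover serum antithrombin, but the medium change leaves a few nanomolar at most, acting slowly without heparin. Once released, MIF should remain in the collected medium, with albumin limiting adsorption. Leakage from damaged cells would add to it, but the viability check and saline wells address that and basal release.

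The 100 nM wells should therefore contain clearly more MIF. Assuming a simple saturating curve, 10 nM gives about 17% of the maximal stimulated release and 100 nM about 67%, a roughly fourfold difference after subtracting saline values. The raw ratio will be smaller, and 10 nM may lie close to baseline. Around 100 nM is a sensible working concentration.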